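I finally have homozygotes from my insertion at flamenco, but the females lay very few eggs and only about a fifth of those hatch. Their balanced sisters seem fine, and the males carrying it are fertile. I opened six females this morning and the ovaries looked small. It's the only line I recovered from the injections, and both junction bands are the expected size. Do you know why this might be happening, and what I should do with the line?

Your insertion has probably impaired flamenco itself. Losing its piRNAs releases gypsy and related elements in follicle cells, giving just this recessive, female-specific sterility with small ovaries. The cluster is transcribed from one promoter, so a polyadenylation signal or splice site in your cassette could cut off everything downstream. Correct junction bands also don't exclude tandem copies with plasmid backbone. Less likely is an unrelated mutation on that X.

Run ovary RT-qPCR for gypsy, ZAM and mdg1 in homozygotes and balanced sisters, adding unique flamenco amplicons on either side of the insert, and PCR genomic DNA for backbone. Meanwhile, cross to a known flamenco mutant. Raised transposon levels and failure to complement would settle it. If both tests come out normal, outcross for several generations to recombine away the other mutation.

Keep the line balanced either way. If the marker is flanked by loxP or FRT sites, excise it and retest, since that may remove the offending signal. Heterozygotes may also serve your experiment, provided they make piRNAs from the insert.

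Otherwise, reinject with a removable marker and no polyadenylation signal in the direction of cluster transcription, aiming for several independent lines. Avoid using the present homozygotes for silencing assays, as their abnormal ovaries would confound the result.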